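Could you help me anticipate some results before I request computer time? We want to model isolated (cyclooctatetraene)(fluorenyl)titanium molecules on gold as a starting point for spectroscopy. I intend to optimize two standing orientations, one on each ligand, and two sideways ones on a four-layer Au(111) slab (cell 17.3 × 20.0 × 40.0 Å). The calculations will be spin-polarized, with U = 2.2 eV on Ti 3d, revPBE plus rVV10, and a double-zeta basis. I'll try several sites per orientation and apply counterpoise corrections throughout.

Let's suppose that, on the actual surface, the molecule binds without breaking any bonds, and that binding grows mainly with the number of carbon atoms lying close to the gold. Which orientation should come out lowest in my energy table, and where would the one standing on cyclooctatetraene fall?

The orientation standing on fluorenyl should come out lowest. The one standing on cyclooctatetraene should most likely be second, with the two sideways orientations above it.

This follows from counting contacts. Fluorenyl is nearly planar and can present all 13 of its carbons to the gold at roughly 3 to 3.5 Å, while cyclooctatetraene presents eight. A sideways molecule meets the surface with the edges of its ligands, bringing perhaps four to six carbons reasonably close, and the hydrogens pointing downward tend to hold those carbons farther away. Second place is less certain than first, because a sideways structure may tilt during relaxation and bring part of a benzo ring closer to the gold. Classify each result by its final geometry, and don't expect the energies to scale exactly as 13 to 8, since the more distant atoms also contribute.

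The main thing that could distort such a ranking is basis set superposition error. A double-zeta basis artificially favours structures with more contact, which is the very trend you expect, and the error can be comparable to the gaps between orientations. Your counterpoise corrections address that, so the preference for fluorenyl should survive in the corrected table. The rVV10 term supplies the dispersion that drives this kind of binding, and using the same U throughout should have little effect on the order for an intact molecule.

The cell is also adequate. The molecule is roughly 9 Å long, leaving about 8 Å or more between periodic images. For the time request, budget for 192 gold atoms plus the molecule in each optimization, multiplied by four orientations and your number of sites, with the counterpoise single points on top. The fluorenyl-down structure is the natural starting geometry for the spectroscopy.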